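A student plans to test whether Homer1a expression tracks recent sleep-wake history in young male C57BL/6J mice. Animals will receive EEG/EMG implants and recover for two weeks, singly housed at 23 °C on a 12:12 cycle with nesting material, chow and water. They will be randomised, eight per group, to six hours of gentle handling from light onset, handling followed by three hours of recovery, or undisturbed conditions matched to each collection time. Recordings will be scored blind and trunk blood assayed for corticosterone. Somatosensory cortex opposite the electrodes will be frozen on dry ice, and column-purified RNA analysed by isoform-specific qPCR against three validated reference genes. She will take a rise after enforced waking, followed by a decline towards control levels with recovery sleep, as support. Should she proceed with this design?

Homer1a is induced by neuronal activity, so we need to ask what besides time awake could produce a rise and then a fall. The obvious candidate is time of day, because the deprived mice are collected six hours after light onset and the recovery mice at nine hours. Each has an undisturbed group collected at the same time, however, so we can see whether the gap from controls opens and then narrows, whatever the daily rhythm does.

Next we should consider stress. Gentle handling can raise corticosterone, and that response would also fade during recovery. The trunk blood gives only an endpoint reading and cannot fully separate stress from waking, but it should flag a large response. Her claim is also modest, namely that expression tracks sleep-wake history, and testing it does not require adrenalectomy or a second deprivation method. The recordings will show whether the animals really stayed awake and then slept, and nesting material at 23 °C makes cold an unlikely obstacle to recovery.

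Could the implant induce the gene? Cortical injury can, but we have two weeks of healing, tissue from the opposite hemisphere and the same surgery in every group. Could the constitutive long Homer1 transcripts hide the change? They could with shared primers, but her assay is isoform-specific, and three validated reference genes protect against a shifting denominator.

That leaves timing. Starting at light onset removes sleep when mice normally get most of it, which gives a strong contrast. Three hours of recovery might not restore baseline, but this transcript is short-lived enough that we would expect a measurable fall, and she requires only a decline towards control levels.

I am fairly confident that none of these risks is likely to mislead her, and she should proceed as planned. A rise followed by a decline, each judged against its time-matched control, would support the conclusion that cortical Homer1a expression tracks recent sleep-wake history in these mice.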